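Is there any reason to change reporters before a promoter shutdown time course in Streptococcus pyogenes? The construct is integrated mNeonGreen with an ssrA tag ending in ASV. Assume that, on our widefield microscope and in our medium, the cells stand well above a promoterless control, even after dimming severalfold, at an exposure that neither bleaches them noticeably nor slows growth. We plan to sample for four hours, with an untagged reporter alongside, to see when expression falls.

No, not under those conditions. The reason to move away from ASV is lack of signal. With single-copy mNeonGreen and exposures of roughly 300 ms, it can leave S. pyogenes cells practically invisible, as it does in one strain even behind a strong promoter. Someone facing that, or designing a construct with no images to go on, should begin with the LDD ending.

You have specified the thing that decides it. Your cells are clearly brighter than the promoterless control on your own instrument, with room to fade, at an exposure they tolerate. Dimness in another setup does not override that.

Switching would also cost you time resolution. After translation stops, LDD cultures shed about half their fluorescence in three hours, whereas ASV cultures shed around 70%. You would be accepting a slower reporter to gain brightness that you do not need.

Hold the acquisition settings constant, subtract background, and compare with your untagged strain to allow for dimming by division. Keep ASV and run the time course.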